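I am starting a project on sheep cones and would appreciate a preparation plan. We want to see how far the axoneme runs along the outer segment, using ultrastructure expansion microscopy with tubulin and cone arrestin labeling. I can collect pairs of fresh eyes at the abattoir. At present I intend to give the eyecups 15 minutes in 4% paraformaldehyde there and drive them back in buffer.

An expanded photoreceptor can have a convincing cilium and a badly distorted outer segment, which would spoil your measurement. Short fixation has this effect in dogs, whereas prolonged fixation preserves shape better and still permits about fourfold enlargement. Therefore, leave one eyecup of each pilot pair in 4% paraformaldehyde for 3 hours and in 2% for a further 24 hours. Treat its partner as you intended, because the benefit is unconfirmed in sheep. Choose between them by checking cone outlines against unexpanded tissue, along with gel enlargement and labeling.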